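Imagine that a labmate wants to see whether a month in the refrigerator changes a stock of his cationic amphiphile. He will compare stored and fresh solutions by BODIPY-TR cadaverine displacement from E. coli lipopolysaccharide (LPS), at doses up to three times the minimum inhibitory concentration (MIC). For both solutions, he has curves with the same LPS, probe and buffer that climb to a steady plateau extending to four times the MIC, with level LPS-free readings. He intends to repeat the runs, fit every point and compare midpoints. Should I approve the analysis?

The usual approach is to fit every dose to a saturating curve, and its weakness is the assumption that the signal never turns downward. Monocationic α-hydrazido acid amphiphiles break that assumption: their fluorescence crests at around the MIC and then drops, so a fit that includes high doses can misrepresent binding.

That weakness does not affect his comparison. Both the stored and the fresh solution already give a steady plateau beyond his highest planned dose, in the very system he will use, and neither changes the signal without LPS. His range needs no trimming and no further control experiment.

He should run the two solutions side by side and express each reading as 100 × (F − F0)/(Fref − F0), where F is the sample, F0 is LPS with probe, and Fref is that mixture with 60 µg/mL colistin. He can then fit each full curve and estimate the ratio of the two midpoints, with a confidence interval from his independent repeats. Approve the analysis as it stands.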